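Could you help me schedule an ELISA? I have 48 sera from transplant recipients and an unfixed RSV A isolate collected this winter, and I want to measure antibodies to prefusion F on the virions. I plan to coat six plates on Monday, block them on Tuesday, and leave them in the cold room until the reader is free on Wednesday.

Do everything on Wednesday. Try coating in PBS at 20 °C for one to two hours, then block and add sera without delay. Cold destabilizes many clinical isolates, and even one day at 4 °C can erase much of the prefusion signal while sparing total F. Your plates would look well coated but probably underreport those antibodies. Long waits at 20 °C also cost prefusion F.

Isolates vary, and these coating conditions are unvalidated, so include AM22 (prefusion) and palivizumab (total F) wells. Allow cold storage only after plates stored for the full interval match fresh ones on both.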